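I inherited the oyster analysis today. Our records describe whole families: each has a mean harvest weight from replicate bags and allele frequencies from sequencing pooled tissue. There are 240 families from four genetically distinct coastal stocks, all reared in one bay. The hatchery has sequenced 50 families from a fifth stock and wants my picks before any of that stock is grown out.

Pooled frequencies still give me a relationship matrix for genomic BLUP, and I am still predicting an unseen stock. That makes fixed structure terms risky even for ordering its own families. A stock factor tends to erode accuracy, while unshrunk principal component slopes sometimes wreck it. I'll fix just the intercept and rank on predicted genetic value. Since experience elsewhere varies, I'll drop each stock entirely and compare the models' within-stock correlations, watching the worst loss and changing only for repeated gains. Shuffling families into random folds would conceal the problem.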